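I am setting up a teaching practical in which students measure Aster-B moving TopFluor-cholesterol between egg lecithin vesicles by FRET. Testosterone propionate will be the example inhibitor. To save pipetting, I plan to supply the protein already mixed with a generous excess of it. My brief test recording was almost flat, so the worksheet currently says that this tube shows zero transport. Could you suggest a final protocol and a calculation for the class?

Supply the steroid and protein separately, have students add the protein last, and change the worksheet to predict partial inhibition. Your flat recording probably caught a temporary pause. Aster premixed with steroid can wait, longer at higher doses, and then transport sterol rapidly. The likely reason is that the vesicles take up the steroid and release the protein for work.

Rehearse the following before class.

1. Combine donor and acceptor vesicles at 8 µM lipid each. Include 0.5% TopFluor-cholesterol and 0.5% rhodamine lipid in the donors.
2. Add several steroid doses to separate wells, with vehicle and matching protein-free controls. Wait two minutes, record a baseline, and add Aster-B to 125 nM. Transfer should start almost at once.
3. For comparison, hold 2.5 µM protein with twenty times the final steroid concentration for five minutes. Pipette 5 µL into 95 µL of vesicles, keeping the final composition, including solvent, the same as in step 2.
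4. Follow the falling rhodamine signal every ten seconds for ten minutes or more. Keep going while any trace is flat or gathering speed. A single late reading could hide the pause.
5. Divide by the baseline and look at the complete curves. If step 2 still gives a pause, lengthen its waiting period until the shapes no longer change.
6. For promptly starting curves, subtract the protein-free slope from the initial slope to obtain v. Percent inhibition is 100 × [1 − v(steroid)/v(vehicle)].
7. For S-shaped curves, skip exponential fitting. Draw the steepest tangent, and report its slope and the time from protein addition to its intersection with the baseline.

Give the class the order in step 2. Evidence for this behavior is limited, and membrane uptake has not been measured directly, so use your rehearsal to establish timings and plateaus in egg lecithin.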